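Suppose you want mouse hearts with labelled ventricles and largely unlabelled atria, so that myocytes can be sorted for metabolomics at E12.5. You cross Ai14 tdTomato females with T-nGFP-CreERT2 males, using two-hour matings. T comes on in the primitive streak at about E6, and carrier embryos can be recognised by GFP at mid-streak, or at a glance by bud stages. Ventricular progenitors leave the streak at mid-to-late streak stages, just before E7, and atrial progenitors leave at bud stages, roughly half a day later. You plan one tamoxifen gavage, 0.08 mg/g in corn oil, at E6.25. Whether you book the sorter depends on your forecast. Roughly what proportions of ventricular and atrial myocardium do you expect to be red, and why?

The gavage at E6.25 comes just after T switches on, somewhat over half a day before the ventricular progenitors have left the streak and about a day before the atrial ones do. The tempting forecast is that an early pulse catches the first group and misses the second, giving red ventricles and pale atria.

If the timing were perfect and the atria still came out red, I would blame the length of the pulse. Tamoxifen in corn oil is absorbed over hours and converted in the liver to active metabolites, which clear slowly. I would expect recombination to build over six to twelve hours and continue for a day or more. At roughly 2 mg per mouse, substantial activity at E7.25 to E7.5 seems very likely.

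The atrial progenitors would therefore be expressing CreERT2 while the drug is plentiful. They may also express T well before they leave, and Ai14 recombines readily and permanently. The ventricular progenitors, meanwhile, begin shutting T down not long after exposure becomes effective. An early dose can thus label late leavers at least as well as early ones.

Could anything rescue the selectivity? Two-hour matings narrow the spread in conception, but littermates still differ by hours, and tighter staging cannot shorten drug exposure. Weaker driver expression at bud stages would help, but the GFP is easier to see then, which suggests the opposite, even allowing for a larger embryo. Leakiness without tamoxifen should be minor and could only add red cells. Growth to E12.5 will not dilute an inherited label, and there is ample time for tdTomato to mature.

I expect roughly half the ventricular myocardium to be red, with the left ventricle probably patchier than the right, and about 70% of the atrial myocardium. Either figure could be off by twenty points or more, but I am quite confident that the atria will not be largely unlabelled. I would not book the sorter on this design, and would reconsider only if sections from one pilot litter at E12.5 showed unexpectedly dark atria.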